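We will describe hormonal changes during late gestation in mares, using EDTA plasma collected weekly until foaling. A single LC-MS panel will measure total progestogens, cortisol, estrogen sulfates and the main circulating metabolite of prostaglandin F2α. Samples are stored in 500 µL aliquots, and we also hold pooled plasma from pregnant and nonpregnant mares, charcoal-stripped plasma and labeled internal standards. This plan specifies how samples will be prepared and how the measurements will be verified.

**Rationale.** Extraction alone can leave enough protein to foul the column, but precipitation can remove bound hormones too. We will therefore digest with proteinase K before precipitating. We will add no acid, since phosphoric acid can depress recovery. We will also avoid MTBE, which misses conjugates and most prostaglandin metabolite content, and strong anion exchangers, which can trap sulfates.

**Preparation.** Each aliquot will be treated as follows.

1. Equilibrate 500 µL of plasma with internal standards by mixing for 5 minutes at 4 °C.
2. Add 10 µL of 20 mg/mL proteinase K and 10 µL of 0.25 M CaCl2, for approximately 0.4 mg/mL and 5 mM.
3. Digest at 37 °C for 15 minutes with vigorous shaking.
4. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, shaking for 10 minutes at 4 °C.
5. Spin at 3,200 × g and 4 °C for 10 minutes.
6. Transfer 750 µL of supernatant into 450 µL of water. At about 25% methanol, no evaporation is needed before loading.
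7. Apply to about 20 mg of conditioned HLB. Wash with 1 mL of water and 1 mL of 5% acetonitrile, then elute with 1 mL of acetonitrile.

**Verification.** Support for digestion is narrow, and we will not assume that it transfers to horses. Digested and undigested aliquots will be compared at three spike levels. Percent recovery will be 100 × A/(f × B), where A is the raw area with spiking before preparation, B is the area with the same amount added to the final extract, and f is the fraction transferred, about 0.59. Internal standard ratios would mask losses.

Because spiked, stripped plasma may not mimic native binding, we will also compare endogenous yields in both pools. We will vary digestion time to confirm a plateau, and include an enzyme blank and reference plasma. Any parent prostaglandin added later will require stability testing at 37 °C.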